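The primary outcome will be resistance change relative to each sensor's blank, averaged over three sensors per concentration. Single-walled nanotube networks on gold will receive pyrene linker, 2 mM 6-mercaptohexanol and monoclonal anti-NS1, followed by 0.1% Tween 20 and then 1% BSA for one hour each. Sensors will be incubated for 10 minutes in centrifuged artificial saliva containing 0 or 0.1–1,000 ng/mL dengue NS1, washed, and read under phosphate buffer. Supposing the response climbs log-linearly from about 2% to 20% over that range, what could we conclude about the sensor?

Consider what an NS1 molecule meets during its ten minutes on your sensor. It diffuses roughly a couple of hundred micrometres, so only part of the sample reaches the surface, and binding probably doesn't reach equilibrium. That is acceptable with fixed timing. Near-neutral artificial saliva should leave its epitope intact, and once held by a good monoclonal, it should mostly survive a brief wash. It is then measured in the same buffer as every other sample, which removes most effects of saliva salts.

Could it stick directly to the nanotubes or gold and change resistance without meeting an antibody? NS1 does have hydrophobic surfaces, but it arrives after mercaptohexanol has covered the gold and Tween and BSA have each had an hour on the remaining sites. Your BSA is at 10 mg/mL, ten thousand times the highest NS1 concentration. To explain the curve, NS1 at roughly 2 pM to 20 nM of monomer would have to bind that blocked surface tightly enough to resist washing. A small contribution at the top is possible, but antibody capture is much likelier. Any adsorption of saliva components is shared by the zero-NS1 sensors and wouldn't rise with dose.

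The bottom of the curve deserves more care. An incubation and wash could plausibly move a nanotube network by a percent or two. That can't explain a climb to 20%, but it could account for the lowest point, and your zero-NS1 sensors will show whether it does.

You could conclude that the sensor gives a concentration-dependent response to NS1 in artificial saliva, about 4.5 percentage points per decade across four decades, consistent with antibody capture. Claim detection at 0.1 ng/mL only if that response exceeds the zero-NS1 mean by about three standard deviations. Selectivity against other proteins and performance in patient saliva would be separate next steps.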